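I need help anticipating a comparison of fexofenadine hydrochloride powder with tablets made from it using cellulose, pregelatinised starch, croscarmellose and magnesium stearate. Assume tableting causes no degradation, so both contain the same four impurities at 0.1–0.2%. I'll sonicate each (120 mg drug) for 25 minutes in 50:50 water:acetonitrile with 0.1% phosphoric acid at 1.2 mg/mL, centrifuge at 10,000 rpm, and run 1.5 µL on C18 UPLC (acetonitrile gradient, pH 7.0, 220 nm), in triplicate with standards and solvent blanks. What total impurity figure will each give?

Four impurities at 0.1–0.2% each sum to 0.4–0.8%, so the tablet result will differ only if the excipients selectively retain something or add peaks.

Retention is plausible because croscarmellose is a cation exchanger, and fexofenadine and its amine-containing impurities can bind to it. However, 0.1% phosphoric acid supplies roughly 10–15 mM acid against about 2 mM drug, enough to protonate most of the polymer's carboxylates and overwhelm the small amount of magnesium stearate. The 50% acetonitrile also weakens hydrophobic adsorption and limits starch swelling. Shifting the total by 0.1 percentage point would require losing most of one impurity, which is unlikely under these conditions. The pH 7.0 mobile phase cannot restore binding, because the insoluble polymer has already been spun out.

Excipient peaks would escape the solvent blanks, but the polysaccharides are largely insoluble in this diluent and, like stearate, absorb very weakly at 220 nm. They are unlikely to give retained peaks approaching a typical 0.05% reporting threshold.

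Powder and tablets should therefore give essentially the same total, about 0.4–0.8%, or roughly 0.6% if the impurities average 0.15%. This assumes similar or corrected detector responses, and any difference between the two should be only a few hundredths of a percentage point.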